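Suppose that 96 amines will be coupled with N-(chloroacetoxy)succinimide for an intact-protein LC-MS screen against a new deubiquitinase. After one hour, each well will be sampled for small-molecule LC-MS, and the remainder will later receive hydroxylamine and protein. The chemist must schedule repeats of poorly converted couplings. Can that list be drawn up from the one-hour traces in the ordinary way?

An unpurified mixture is passing from step to step, and residues from one treatment can suppress a later measurement. Removing human cells from blood cultures, for example, can yield DNA extracts that disable sequencing pores, probably through contaminant carry-over. Here the candidate is hydroxylamine, which causes some deubiquitinases to lose their intact-protein signal even when close homologues tolerate it. Such proteins are identified by individual testing and screened unquenched.

That loss requires hydroxylamine to meet protein, however, and the one-hour samples contain neither. The new enzyme may well prove sensitive, but that cannot alter a conversion measured upstream.

The chemist should therefore proceed normally: find the expected chloroacetamide in each trace, assess how much amine remains, and schedule repeats for the wells that converted poorly.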